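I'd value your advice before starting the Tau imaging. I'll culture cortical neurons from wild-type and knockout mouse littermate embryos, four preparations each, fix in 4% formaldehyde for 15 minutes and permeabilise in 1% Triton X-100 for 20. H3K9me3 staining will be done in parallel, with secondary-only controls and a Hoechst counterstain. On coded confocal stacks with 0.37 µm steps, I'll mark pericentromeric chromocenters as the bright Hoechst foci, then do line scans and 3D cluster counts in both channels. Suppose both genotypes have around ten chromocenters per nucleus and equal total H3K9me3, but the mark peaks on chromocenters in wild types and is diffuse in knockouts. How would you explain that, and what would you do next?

Your comparison depends on Hoechst marking the same structures in both genotypes. It stains all DNA, so other condensed chromatin could be counted as chromocenters. In mouse nuclei, however, the large bright foci are dominated by AT-rich major satellite, which Hoechst stains particularly well. An occasional misassigned focus, such as the inactive X, could not erase enrichment across ten. Most knockout foci would have to be replaced by different structures of similar number and appearance, which is implausible. Hoechst also lets you choose the regions independently of the mark you are measuring.

Parallel staining cancels technical variation, but it would not cancel a genotype difference in antibody access. If knockout chromocenters excluded antibody, they could look depleted. That would require a large change in accessibility despite mild fixation and thorough permeabilisation, and I would expect lower total signal or bright rims around dark cores. Equal totals with a diffuse pattern fit redistribution better. Comparable Hoechst focus size and intensity would further argue against a major packing difference.

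I would therefore conclude that Tau loss reduces the pericentromeric concentration of H3K9me3 while leaving its overall abundance and the gross clustering of satellite DNA intact. Tau may help target or retain the machinery that maintains the mark, although the effect could be indirect, for example through neuronal stress or maturation. Because histones are largely stably bound, the diffuse pattern probably reflects a change in where methylation is deposited or removed.

Go ahead as planned, and quantify the ratio of chromocenter to nucleoplasmic signal in identified neurons of the same culture age. Next, I would confirm the loss by H3K9me3 ChIP-qPCR at major satellite, normalised to H3, then stain for HP1α and measure satellite transcripts with DNase treatment and no-RT controls. Finally, re-express Tau in the knockouts, comparing nuclear-targeted and nuclear-excluded versions to test whether rescue requires Tau in the nucleus.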